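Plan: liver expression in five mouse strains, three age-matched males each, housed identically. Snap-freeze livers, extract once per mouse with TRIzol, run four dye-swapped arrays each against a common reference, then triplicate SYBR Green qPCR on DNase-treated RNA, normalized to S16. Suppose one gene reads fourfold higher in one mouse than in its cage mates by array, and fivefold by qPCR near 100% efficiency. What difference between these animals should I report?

Report that this transcript was about four- to fivefold more abundant in that mouse's liver than in those of its two cage mates, giving the fourfold array estimate and the fivefold qPCR confirmation separately.

The two measurements agree well. At nearly 100% efficiency, fivefold corresponds to about 2.3 cycles and fourfold to 2 cycles. The expression difference is therefore far larger than the usual scatter among qPCR triplicates, roughly 0.2 cycles, while the gap between the methods is small. Arrays also tend to compress ratios, so a slightly larger qPCR value is expected.

The methods cover each other's main weaknesses. Dye swaps deal with labelling bias, gene-specific primers make array cross-hybridization an unlikely explanation, and DNase treatment limits any contribution from genomic DNA. A shift in S16 could distort the qPCR ratio, but it would not produce the same result on arrays normalized across many genes.

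The one thing worth weighing is that each mouse was extracted once, so both methods would share any peculiarity of that preparation. To explain the result, extraction would have to enrich or deplete this transcript four- to fivefold relative to both S16 and the bulk of the RNA. Differences in yield cancel on normalization, and degradation bad enough to do this would disturb many genes and be evident across the arrays. With snap-frozen livers processed the same way, ordinary extraction variation is much too small to account for it.

The finding describes these individuals at the time of collection, because the replicate arrays and wells measure technical precision and do not add animals. A suitable sentence would be: "Hepatic expression of this gene was approximately fourfold higher by microarray, and fivefold higher by S16-normalized qPCR, in one male than in his two age-matched cage mates."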